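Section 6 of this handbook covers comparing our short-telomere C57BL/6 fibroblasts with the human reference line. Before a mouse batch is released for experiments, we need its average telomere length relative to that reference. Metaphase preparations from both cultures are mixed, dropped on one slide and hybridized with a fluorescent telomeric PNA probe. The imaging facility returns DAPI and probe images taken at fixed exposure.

Mouse and human lengths need correcting when they come from restriction fragments, because mouse HinfI fragments include roughly 10 kb of subtelomeric DNA. Here the measurement is probe fluorescence, to which that nontelomeric DNA adds nothing. Use the ordinary intensity comparison.

1. Reject images with saturated spots, because clipping makes long telomeres appear shorter.

2. Assign each spread to a species by centromere position. Mouse centromeres lie at one end, whereas most human chromosomes have two obvious arms.

3. Integrate the signal at each chromosome end and subtract local background, so that the value tracks repeat content. Record signal-free ends too, since dropping them raises the average.

4. Average within each metaphase and then across metaphases, because ends in one spread share hybridization conditions.

5. Divide the mouse mean by the human mean and give a confidence interval. Sharing a slide makes the intensities directly comparable.

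6. Enter that ratio on the batch record with no subtelomeric subtraction. A value near one supports similar average repeat lengths.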